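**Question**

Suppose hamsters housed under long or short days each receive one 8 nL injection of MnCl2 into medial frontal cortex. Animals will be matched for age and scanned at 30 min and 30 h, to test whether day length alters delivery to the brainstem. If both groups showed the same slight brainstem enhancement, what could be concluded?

**Model answer**

The groups are compared only at the end of a long interval. Different histories can converge when the measured quantity dissipates. Two feeds for insect larvae, for example, can finish at similar temperatures although one overheated days earlier.

The final scan is equivalent to that last thermometer reading. One group might have received more manganese and since cleared most of it. We could conclude only that enhancement is similar at 30 h, and claiming equal delivery could discard a real effect.

A long pathway does not guarantee a late maximum. Following cingulate injection in mice, the locus coeruleus enhances by 6 h and falls by 24 h, probably as the source is exhausted, while the closer globus pallidus and substantia nigra gain, possibly through relays. Hamster timing needs checking. Pilot both groups before injection and at 30 min, 3, 6, 10 and 30 h. Then compare gains over 30 min around the time when brainstem enhancement proves greatest.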